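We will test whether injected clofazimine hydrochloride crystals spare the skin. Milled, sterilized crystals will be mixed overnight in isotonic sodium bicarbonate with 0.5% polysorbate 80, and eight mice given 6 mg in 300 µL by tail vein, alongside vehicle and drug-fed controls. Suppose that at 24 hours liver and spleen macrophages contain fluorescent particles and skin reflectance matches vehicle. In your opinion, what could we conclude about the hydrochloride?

The obvious reading is that hydrochloride crystals are captured by liver and spleen macrophages and stay there, sparing the skin. That depends on the syringe still containing the hydrochloride.

The overnight mixing puts this in serious doubt. Clofazimine is a weak base whose salt is stable under acidic conditions, whereas bicarbonate is around pH 8 and favours the very insoluble free base. The dose is 20 mg/mL, or roughly 40 mM salt, against roughly 150 mM bicarbonate, so there is ample base to neutralize all of it. There is no added chloride to stabilize the salt, milling provides a large surface, and polysorbate assists dissolution and recrystallization. Substantial conversion before injection is likely.

Neither observation rules this out. Macrophages take up particles of either form, and their acidic, chloride-rich lysosomes can turn free base back into hydrochloride, so even salt-like fluorescence would not identify what was injected. Normal skin at 24 hours could also follow from slowly dissolving free-base particles. The vehicle and drug-fed controls cannot distinguish these cases.

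In my opinion, we could conclude only that this suspension reached macrophages without measurably colouring the skin within a day. We could not credit that to the hydrochloride. The experiment should be repeated with crystals freshly suspended in a mildly acidic, chloride-containing vehicle, with their form confirmed by powder diffraction or Raman spectroscopy at dosing, and with injected free base for comparison.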